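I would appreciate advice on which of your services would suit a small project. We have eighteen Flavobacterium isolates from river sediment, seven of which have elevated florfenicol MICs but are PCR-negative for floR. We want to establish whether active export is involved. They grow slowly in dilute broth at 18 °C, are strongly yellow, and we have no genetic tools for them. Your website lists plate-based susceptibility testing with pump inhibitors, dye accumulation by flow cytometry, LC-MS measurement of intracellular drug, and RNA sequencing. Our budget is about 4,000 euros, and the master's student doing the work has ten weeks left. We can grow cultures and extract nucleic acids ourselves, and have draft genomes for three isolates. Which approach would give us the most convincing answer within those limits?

LC-MS measurement of intracellular florfenicol is the best choice, supported by a small inhibitor screen. It measures the drug itself, needs no genetics and avoids optical interference from the pigment.

1. In weeks 1 to 3, test the seven isolates and two or three related susceptible ones with and without PAβN and CCCP. Include inhibitor-only controls to establish tolerated doses, and start an LC-MS pilot alongside.

2. In weeks 4 to 7, measure accumulation in two resistant isolates and one susceptible relative, with and without brief CCCP exposure, in biological triplicate. That gives 18 samples, plus blanks and cold binding controls. Normalise to biomass, check viability and separate cells quickly, because florfenicol leaks out during washing.

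3. Keep weeks 8 to 10 for repeats and writing.

Low accumulation that rises with CCCP, clearly more than in the susceptible isolate, is good evidence of active export. Meanwhile, search your genomes for pumps, divergent floR homologues that PCR could miss, cfr and 23S rRNA changes.

I would skip dye accumulation, since dye export need not mean florfenicol export, and save RNA sequencing for identifying the pump later. Please confirm price and turnaround before starting, reserving about two thirds of the budget for LC-MS, including method setup. If money is tight, run the plates yourselves and cut isolates before replicates.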